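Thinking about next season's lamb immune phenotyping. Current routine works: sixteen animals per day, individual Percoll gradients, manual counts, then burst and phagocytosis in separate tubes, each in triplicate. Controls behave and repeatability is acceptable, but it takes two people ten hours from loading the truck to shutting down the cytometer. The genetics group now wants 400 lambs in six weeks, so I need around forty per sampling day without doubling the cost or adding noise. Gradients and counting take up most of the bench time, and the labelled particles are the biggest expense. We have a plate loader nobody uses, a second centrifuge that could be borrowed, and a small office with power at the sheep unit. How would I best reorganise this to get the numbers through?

I'd switch to a whole blood assay in deep 96-well plates, dropping the gradients and manual counts. Forty lambs twice a week takes five weeks, leaving one spare.

I'd start with 50 µL of heparinised blood per well, running unstimulated, PMA and particle conditions in duplicate. That makes 240 wells, or three plates with controls. After 15 to 30 minutes at 37°C, with dihydrorhodamine for burst, I'd chill, lyse, wash using both centrifuges and acquire 5,000 neutrophils per well on the loader. Smaller volumes and duplicates should offset the particle cost, provided I titrate to keep particles in excess. Counting beads would flag lambs whose neutrophil numbers skew that ratio.

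Beforehand, I'd compare both methods on about twenty lambs, checking repeatability, loader carryover and stability after holding or fixation. Rankings may shift because whole blood includes each lamb's own opsonins, so the geneticists need to agree on the trait. If plasma effects are unwanted, I can wash the blood and add pooled serum.

One person could bleed while the other starts the first twenty, keeping the delay consistent. The office is only worth equipping if transport proves to be the problem. I'll buy single reagent lots, spread sires across days and plates, and include the same two adult ewes each run to track drift.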